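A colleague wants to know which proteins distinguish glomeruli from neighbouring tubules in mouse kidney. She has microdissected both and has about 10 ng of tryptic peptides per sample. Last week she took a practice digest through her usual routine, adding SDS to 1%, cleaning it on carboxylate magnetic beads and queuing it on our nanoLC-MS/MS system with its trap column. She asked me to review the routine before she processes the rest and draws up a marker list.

Most people would reach for SDS to limit adsorption, since beads can clear even 5% from 250 ng of peptides. At 10 ng, however, expect 1% to cost about three quarters of identifications, taking potential markers with them.

She should replace it with polyethylene glycol (PEG), which can more than offset clean-up losses. Make a 2% aqueous stock from equal parts PEG 200, 400, 600, 3000, 4000 and 8000, and add 0.75 µL to 14.25 µL digest before the beads. Evidence is limited, so she should first compare 0, 0.01 and 0.1% against unprocessed clean digest.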